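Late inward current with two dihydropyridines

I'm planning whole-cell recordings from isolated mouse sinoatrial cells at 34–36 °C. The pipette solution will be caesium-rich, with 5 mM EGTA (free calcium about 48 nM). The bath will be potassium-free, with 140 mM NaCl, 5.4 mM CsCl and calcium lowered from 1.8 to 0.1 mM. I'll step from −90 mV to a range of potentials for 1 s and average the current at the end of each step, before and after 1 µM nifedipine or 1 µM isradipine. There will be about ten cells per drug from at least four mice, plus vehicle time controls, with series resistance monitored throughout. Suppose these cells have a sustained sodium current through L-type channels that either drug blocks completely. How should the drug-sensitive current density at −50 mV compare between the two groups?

I'm comparing two subtractions, so I need to ask whether anything besides the channel current changes when either drug arrives.

My first concern is sodium–calcium exchange, which can also produce sustained inward current. A steady exchanger current subtracts out, but it wouldn't if blocking calcium entry lowered calcium beneath the membrane. To mislead me, that change would have to rival the channel current at the end of the step. With only 0.1 mM calcium outside, entry at −50 mV is small, and 5 mM EGTA, although slow, has ample time over one second to hold internal calcium near 48 nM. Little calcium-driven exchange should remain. Any residue would also follow from L-type block itself, so it should be similar with both drugs.

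I also wonder whether the drugs differ in their other targets, since that error would not cancel between groups. Dihydropyridines can inhibit potassium and T-type channels, but caesium and the absence of potassium suppress the former, while the latter are largely inactivated after a second at −50 mV. External caesium also blocks most of the funny current. Isradipine is the more potent L-type blocker, but that gives it no advantage when both block completely.

I therefore expect essentially the same drug-sensitive inward current density at −50 mV in both groups, a ratio near one within cell-to-cell scatter. Subtracting the drug trace from the baseline should recover the same sustained sodium current in each case, with the vehicle controls showing any contribution from rundown.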